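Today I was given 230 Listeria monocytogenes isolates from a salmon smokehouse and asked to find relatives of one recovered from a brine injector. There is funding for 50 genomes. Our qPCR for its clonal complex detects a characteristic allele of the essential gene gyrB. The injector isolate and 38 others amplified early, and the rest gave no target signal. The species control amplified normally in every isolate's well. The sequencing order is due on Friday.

Can I set the negatives aside? That goes wrong when an assay detects a dispensable gene, as with lmo1118 in CC9. Such a gene can drop out of some members of a clone, leaving close relatives of a positive reference with nothing to amplify. In that case I would need to assign negatives to other complexes before excluding them.

This assay reads gyrB, however, and a cell that deleted it would not have grown into a colony. A fresh mutation or recombination at the assay site is possible, but unlikely among relatives as close as those I want. The species controls show that the wells held amplifiable DNA, and there are no borderline signals to interpret. Typing all the negatives for other complexes would add work for very little return.

I will exclude them and order genomes for the 38 positives and the injector isolate, which fits the budget. Sharing a complex does not establish a match, so I will compare genome-wide distances before mapping the close relatives by location and date.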